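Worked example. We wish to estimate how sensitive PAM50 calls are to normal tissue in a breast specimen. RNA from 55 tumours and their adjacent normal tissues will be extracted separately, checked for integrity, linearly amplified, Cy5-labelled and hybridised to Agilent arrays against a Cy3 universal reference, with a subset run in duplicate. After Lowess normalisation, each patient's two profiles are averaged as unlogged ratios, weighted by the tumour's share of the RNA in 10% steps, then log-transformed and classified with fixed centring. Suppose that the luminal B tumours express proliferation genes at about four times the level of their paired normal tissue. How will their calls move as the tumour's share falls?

Let's follow a proliferation transcript. Once its cell is lysed, regulation stops, and the integrity check guards against decay during handling. It is then copied, labelled and hybridised much as it would be with normal RNA alongside it. Against a common reference, unlogged signals should therefore add, apart from modest distortions from saturation and normalisation.

We might worry that a cancer cell yields more RNA than a stromal cell, making mixtures disproportionate to cell numbers. But our weights are shares of RNA, so yield has already been accounted for. It would matter only if we relabelled the axis as histological cellularity.

Now we set normal expression to 1 and the tumour's share to f, giving 1 + 3f. At 70%, 50% and 30% tumour RNA, proliferation falls from 4 to 3.1, 2.5 and 1.9, or roughly 0.4, 0.7 and 1.1 log2 units. Fixed centring preserves this shift.

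We should therefore see luminal B calls move to luminal A, then towards normal-like as normal RNA dominates, with risk scores falling. Borderline tumours will switch within the first few steps, while strongly proliferative ones will hold longer, and some may pass directly to normal-like.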